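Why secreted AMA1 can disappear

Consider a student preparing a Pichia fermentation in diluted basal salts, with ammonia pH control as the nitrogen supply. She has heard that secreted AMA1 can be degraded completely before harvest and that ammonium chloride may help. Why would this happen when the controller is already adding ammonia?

An empty harvest lane arises when proteolysis starts abruptly and consumes the protein already secreted. The trigger is less certain. Diluted salts need less ammonia to neutralize their phosphoric acid, so ammonium may run short and starving cells may release proteases. Alternatively, the supplement may merely raise ionic strength. Track product and ammonium every few hours. If product vanishes, compare cultures started with 5 g/L ammonium chloride, 5.5 g/L sodium chloride or neither. Provided the untreated culture fails again, pursue ammonium if only ammonium chloride protects, and a salt effect if both do.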